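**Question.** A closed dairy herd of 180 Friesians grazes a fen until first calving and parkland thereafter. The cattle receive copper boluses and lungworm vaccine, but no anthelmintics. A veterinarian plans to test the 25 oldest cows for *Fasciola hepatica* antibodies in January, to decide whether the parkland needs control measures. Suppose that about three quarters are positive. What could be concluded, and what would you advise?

**Model answer.** Bought-in infection, ordinarily the first alternative to consider, is excluded because the herd is closed.

However, the design takes one observation after two successive exposures. Such an observation can be assigned to the second only if the effects of the first have worn off. Here the first is the fen, and nothing has been given to clear flukes acquired there. Attributing the positives to the parkland would tend to exaggerate adult transmission and divert control from the heifers.

The result would show that many cows had been infected at some time. Antibodies often vanish about six months after effective treatment, but untreated cattle can apparently stay positive for years, probably because a few flukes survive. The evidence is limited, but it suggests that even a positive majority can arise this way.

The veterinarian should sample second-season heifers, first-lactation cows and the oldest cows before turnout, plot S/P% against age, and add coproantigen tests or egg counts for the cows. Low to moderate values that decrease with age, with few eggs, suggest persistence. Uniformly high values in old cows, with strong coproantigen and several shedders, suggest reinfection, although no validated threshold divides the two.

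Seronegative cows on the parkland should then be retested at housing. If they convert without other exposure, control should extend to adults. If only heifers acquire infection, it should concentrate on them, with the parkland checked again after unusually wet years.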